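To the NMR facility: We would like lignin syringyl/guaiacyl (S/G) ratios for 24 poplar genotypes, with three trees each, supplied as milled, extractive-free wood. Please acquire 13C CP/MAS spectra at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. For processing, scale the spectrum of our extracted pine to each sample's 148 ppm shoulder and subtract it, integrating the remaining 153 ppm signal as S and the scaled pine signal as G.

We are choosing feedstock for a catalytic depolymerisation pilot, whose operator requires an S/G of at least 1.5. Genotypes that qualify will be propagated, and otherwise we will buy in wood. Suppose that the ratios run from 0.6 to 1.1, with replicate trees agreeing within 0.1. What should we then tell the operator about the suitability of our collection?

The subtraction treats everything at 148 ppm in poplar as though it were the guaiacyl lignin of pine, so I need to know whether that holds before comparing these ratios with 1.5. Syringyl carbons 3 and 5 appear near 153 ppm when the unit is etherified at position 4, but move to about 148 ppm when its phenol is free. Pine has essentially no syringyl units, so scaling it to that shoulder counts some poplar S as G. The oversized pine spectrum then removes genuine S intensity at 153 ppm as well. Both errors lower the ratio, although results differ between labs on whether the subtraction underestimates S/G overall.

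The effect could be large enough to change the decision. If a sample had 67 S units and 33 G units, and a fifth of its S signal were assigned to G, a true ratio of 2 would read about 1.15 even before the extra subtraction. That is only an illustration, and I can't turn it into a correction, because free phenol content may vary among genotypes and even alter their ranking.

I am less worried about the acquisition. At this field and spinning rate, sidebands fall 140 ppm from their parent peaks and should miss this region. The carbons being compared all lack attached protons, so they should cross-polarise similarly over a 2 ms ramp. Extraction should have removed most interfering phenolics, and cellulose does not resonate here. Agreement within 0.1 among trees shows that the measurement is repeatable, but every replicate shares the same subtraction bias.

I would tell the operator that suitability is not yet established, and that these values probably underestimate S/G enough that some genotypes could qualify. I am confident about the direction of the error, but much less sure of its size. Before rejecting any genotype or buying wood, I would remeasure all 24 by the method on which the operator's limit is based. If none is specified, I would agree on thioacidolysis, which reports the ether-linked units most relevant to depolymerisation.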